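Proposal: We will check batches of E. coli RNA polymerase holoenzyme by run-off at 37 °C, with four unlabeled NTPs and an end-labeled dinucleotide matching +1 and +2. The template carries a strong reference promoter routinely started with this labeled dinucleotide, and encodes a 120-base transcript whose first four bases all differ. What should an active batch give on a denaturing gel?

Review: All of your signal passes through a two-base primer, and one that short can be unproductive despite matching its template. At the human mitochondrial light-strand promoter, which starts with three identical bases, the dinucleotide slips or forms a dead end, and the right choice is the 5′-phosphorylated +1 to +3 trimer.

Slipping, however, needs a neighbouring position where the primer can pair again, and your start offers none. Dinucleotide priming is also textbook practice for this enzyme and established at your promoter. Go ahead as written. Expect a band at about 120 bases, with unused primer and probably some ordinary abortive products near the bottom.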